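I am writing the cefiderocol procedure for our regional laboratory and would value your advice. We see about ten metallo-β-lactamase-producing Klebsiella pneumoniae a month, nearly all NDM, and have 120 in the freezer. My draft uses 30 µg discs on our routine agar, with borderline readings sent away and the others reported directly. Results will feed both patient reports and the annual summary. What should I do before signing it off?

Rewrite the rule that lets small zones go straight onto a report. For these organisms, false resistance extends below EUCAST's area of technical uncertainty (ATU), and it can affect most of the isolates down there. Referring borderline readings alone could leave your annual susceptibility figure tens of percentage points too low.

At ten isolates a month, I would make broth microdilution the primary test. If you retain discs as a screen, authorise only susceptible readings outside the ATU, and hold all others for a minimum inhibitory concentration (MIC).

The bench section should specify cation-adjusted Mueller-Hinton broth depleted of iron, as iron availability governs entry of the drug. A validated commercial version is acceptable once you have reviewed EUCAST's product warnings. Specify a final inoculum of 5 × 10⁵ CFU/mL and incubation in ambient air at 35 ± 1°C for 18 ± 2 hours. The endpoint is the first well reduced to a button smaller than 1 mm or a faint haze, or whatever the kit directs. An MIC of 2 mg/L or less is susceptible and a higher one is resistant, subject to the table in force.

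Then use your freezer collection, because what is known comes from a limited range of products and strains. Run both tests and list MIC categories separately for zones above, within and below the ATU. State how you handled ATU readings, and calculate three measures.

- Categorical agreement is matching categories over all isolates, and should reach 90%.
- The major error rate is false resistant calls over MIC-susceptible isolates, and should be 3% or less.
- The very major error rate is false susceptible calls over MIC-resistant isolates. It will be imprecise if few are resistant.

Ask your reference laboratory to examine some discrepancies, as commercial MICs can also be wrong. Allow direct reporting of small zones only if these checks justify it.

For the annual summary, count isolates clearly susceptible by disc or susceptible by MIC, divide by everything tested, and state the method.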